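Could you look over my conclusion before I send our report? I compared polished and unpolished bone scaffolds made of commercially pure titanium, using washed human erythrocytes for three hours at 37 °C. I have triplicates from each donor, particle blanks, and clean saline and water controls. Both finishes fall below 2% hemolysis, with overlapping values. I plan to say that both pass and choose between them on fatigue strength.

Go ahead with that plan. I would ask for one-hour and 24-hour readings, each with matching controls, if the scaffolds contained a dissolving ceramic, because its continuing reaction with the buffer can produce lysis that a short assay misses. Pure titanium is protected by a stable oxide and leaves the medium essentially unchanged with either finish. Your standard test is therefore appropriate. Give the mean and spread for each group, state that both were non-hemolytic under your three-hour conditions, and let fatigue strength settle the choice.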